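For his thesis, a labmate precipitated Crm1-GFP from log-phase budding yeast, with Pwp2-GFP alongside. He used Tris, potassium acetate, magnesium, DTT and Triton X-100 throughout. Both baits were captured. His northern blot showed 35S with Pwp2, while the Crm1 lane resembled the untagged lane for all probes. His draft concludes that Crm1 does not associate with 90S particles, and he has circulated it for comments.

The conclusion does not follow, because the Crm1 lane also lacks 20S and 27S. These mark its established cargoes, pre-40S and pre-60S particles, and an assay that misses them cannot exclude another partner. The Pwp2 lane offers no reassurance. This buffer can preserve assembly factor interactions while losing all of Crm1's pre-ribosome associations.

Repeat the binding step and four washes using 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors. Use two volumes per volume of cleared extract, keep NP-40 at 0.2% throughout, and bind for two hours at 4°C. Under these conditions Crm1 is expected to enrich 35S, 27S, 20S and 25S. EDTA does not block recovery, and GTP-locked Ran can be left out.

Carry part of the same extract through the old buffer, since the evidence for switching is sparse and the responsible component is unidentified. If 35S appears, confirm it by purifying Pwp2 from the 80–90S fractions of a magnesium-containing sucrose gradient and blotting for Crm1, with light fractions as the control.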